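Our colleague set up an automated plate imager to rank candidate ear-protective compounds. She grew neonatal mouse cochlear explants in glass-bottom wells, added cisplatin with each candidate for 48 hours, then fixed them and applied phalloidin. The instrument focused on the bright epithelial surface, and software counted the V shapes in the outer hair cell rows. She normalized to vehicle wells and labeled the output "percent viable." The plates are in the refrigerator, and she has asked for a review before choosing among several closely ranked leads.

Choosing from this ranking could reward a compound for cells that are already gone. Cisplatin can decapitate hair cells, leaving an actin-rich bundle with no body below it. Software looking only at the surface accepts that remnant as readily as a whole cell. The excess is likely to be modest, somewhere below one cell in ten, but that could reorder close leads. Gentamicin leaves fewer remnants, so a surface assay adequate for that drug needs revising here.

The essential change is to require an associated cell body for every counted bundle.

1. Immunostain the stored explants for myosin VIIa, including vehicle and cisplatin-only wells, and refresh the phalloidin if necessary.
2. Define matching stretches in each explant, such as 220 μm at 20% of the length from each tip. Keep the results for the two locations separate.
3. Capture optical sections from the stereocilia to the bottom of the cells. Move to a confocal if the plate imager cannot resolve them.
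4. Link bundles to bodies through successive sections, and check the software's assignments by eye. Avoid maximum projections, which can superimpose an orphan on an adjacent cell. A cuticular plate alone does not qualify.
5. Export three counts: linked bundles, unlinked bundles, and bodies with no bundle. Only the first represents intact survivors. Show the third separately, because those cells may still be living.
6. Rank compounds by 100 × mean linked count with treatment / mean linked count with vehicle.
7. For each condition, calculate d = unlinked bundles / all bundles. Multiplying the surface-based percentage by (1 − treated d) / (1 − vehicle d) gives intact survival and shows the size of the bias.

A blanket deduction would not work, since the expected rate rests on little evidence and may vary among compounds. If restaining fails, she should rename the output "bundles remaining, percent of control" and acknowledge the possible overestimate. In either case, "viable" claims too much, because a cell intact at fixation may not function or go on to survive.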